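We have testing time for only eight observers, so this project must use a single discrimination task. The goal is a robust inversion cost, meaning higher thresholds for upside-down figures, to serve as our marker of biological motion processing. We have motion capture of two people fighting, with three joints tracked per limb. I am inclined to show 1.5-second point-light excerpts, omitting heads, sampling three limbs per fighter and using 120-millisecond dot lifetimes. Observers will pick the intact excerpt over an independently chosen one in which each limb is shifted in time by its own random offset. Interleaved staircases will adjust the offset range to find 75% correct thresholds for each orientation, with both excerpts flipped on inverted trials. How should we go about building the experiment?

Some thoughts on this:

An inversion cost will appear only if the cue that sets threshold is one we read better upright. Shifting a whole limb in time preserves the relations among its three joints, so each arm still bends like an arm and each leg kicks like a leg. Both intervals contain perfectly natural limbs. Whatever upright advantage comes from assembling dots into articulated limbs is therefore available in both and does little to separate them.

What remains is coordination between limbs and between fighters. In walking, limb phases are tightly constrained, but in fighting many relative timings are plausible. With independent excerpts, no heads and missing limbs, observers may need large offsets and then rely on whether dot clusters lunge together or drift apart. Those cues survive flipping. We could obtain orderly staircases with similar thresholds in both orientations.

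Giving each joint its own offset changes that. Each trajectory remains natural, but elbow, wrist and shoulder stop forming a plausible arm, so recognizing familiar articulation becomes directly useful. Changing distances between joints could offer an orientation-neutral shortcut, although 120-millisecond lifetimes make those distances hard to track. The short lifetimes are thus worth keeping, as are the independent excerpts, which prevent simple matching.

Eight observers are enough only for a large effect. A paired test needs a mean difference of about 1.15 standard deviations of the individual differences for 80% power. That is realistic for a strong inversion cost, but leaves little room for a diluted one.

We should build the single task around independent time shifts of each joint, replacing the whole-limb shifts and keeping the rest of the display and interleaved staircases. We can be moderately confident that this gives the more robust cost. Shifted trajectories should come from the longer recording, so that wraparound jumps cannot reveal the answer, and a brief practice block should confirm that inverted performance can exceed 75% within the available offsets.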